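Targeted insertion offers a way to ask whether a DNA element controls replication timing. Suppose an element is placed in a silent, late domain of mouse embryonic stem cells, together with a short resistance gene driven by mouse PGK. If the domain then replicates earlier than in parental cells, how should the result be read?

The shift cannot yet be assigned to the element, because mouse PGK cassettes can advance timing themselves. Human PGK is the better starting choice: in a short, terminated cassette upstream of Ptn, it causes no detectable advance where mouse PGK does. Other loci or constructs may differ, and either promoter can advance timing when driving a long gene. Compare two independent cassette-only clones with parental cells by Repli-seq. If they shift, try excision or human PGK and retest. If they do not, keep the marker and measure the element against them.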